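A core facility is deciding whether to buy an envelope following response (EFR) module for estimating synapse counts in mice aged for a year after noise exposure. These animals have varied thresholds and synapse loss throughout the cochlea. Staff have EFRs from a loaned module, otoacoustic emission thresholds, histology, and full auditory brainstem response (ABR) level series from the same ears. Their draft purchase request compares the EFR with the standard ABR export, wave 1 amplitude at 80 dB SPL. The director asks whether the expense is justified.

Redo the comparison with wave 1 at 60 dB SPL before deciding to buy.

Question 1: Why could this change the decision?

Answer: Although 80 dB is meant to limit outer hair cell influence, it predicts broad synapse loss less well, adding roughly half a synapse of error. At 60, the existing equipment should about equal the best EFR, so the draft may credit the module for a poor choice of ABR level.

Question 2: How should staff calculate the comparison?

Answer: After confirming measurable peaks in the worst ears, they should fit synapses = b0 + b1 × amplitude + b2 × emission threshold at matched frequencies, separately for the EFR and for ABRs at 60, 70, and 80. They should compare root-mean-square errors through repeated ten-fold cross-validation by mouse, picking levels within training folds and including constant and emission-only baselines. This local check matters because the best level could differ between strains.

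Question 3: If the measures tie, is owning both worthwhile?

Answer: It probably is not for this purpose. Expect combining them to trim only a tenth or two from an error near two synapses.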